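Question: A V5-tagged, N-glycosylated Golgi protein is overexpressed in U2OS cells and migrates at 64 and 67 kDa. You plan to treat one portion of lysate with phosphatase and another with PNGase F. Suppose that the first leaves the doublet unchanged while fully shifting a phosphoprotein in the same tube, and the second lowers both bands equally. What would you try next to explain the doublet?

Model answer: The obvious suspect, dead or inhibited phosphatase, is cleared by the shift in the same tube. What remains untested is the combination, since each modification has been challenged only with the other left in place. Negative results obtained singly need not hold jointly. One group on a protein may hide another from an enzyme, or make its departure too hard to see.

The PNGase F result shows that both forms carry N-glycans and that something else separates them. That could still be phosphate, as the phosphatase only ever met glycosylated protein. Turning now to proteolysis or O-glycosylation could mean passing over the right answer.

I would next apply phosphatase to the deglycosylated protein, because a pair that survives the separate digests can merge in the double one. This is known to be possible, though its frequency and mechanism are not established. I would run mock, single and double digests from one identically denatured lysate, adding nonionic detergent first, PNGase F next and phosphatase last, with protease inhibitors throughout. If the gap seen with PNGase F alone closes and the total signal is retained, phosphorylation probably explains it, and I would seek confirmation on a Phos-tag gel of deglycosylated material.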